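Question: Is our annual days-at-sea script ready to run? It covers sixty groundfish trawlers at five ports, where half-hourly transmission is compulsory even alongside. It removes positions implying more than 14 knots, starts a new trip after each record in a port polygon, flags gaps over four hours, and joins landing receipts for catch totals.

Best answer: Your script accepts only a perfect example of the thing it counts. Such rules miss genuine but incomplete examples. Biochemists undercount the sites an antibody detects when they list only full matches to its target motif, because partial matches bind too.

Your partial match is an approach, a silence and a departure. The script reads that as continuous sea time, reducing the trip count and inflating days at sea. Compulsory or not, an in-port record can be missing from about one trip in eight, and your flag corrects none of them.

So add a recovery step. For inbound-then-outbound gaps, compute gap − (d1 + d2)/v, using the distances to port on either side and transit speed. Split when the remainder allows a stop, calibrating each port on known trips, and use the receipts as corroboration. Set boundaries by travel time to the dock, since the gap's midpoint would count hours alongside as hours at sea.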